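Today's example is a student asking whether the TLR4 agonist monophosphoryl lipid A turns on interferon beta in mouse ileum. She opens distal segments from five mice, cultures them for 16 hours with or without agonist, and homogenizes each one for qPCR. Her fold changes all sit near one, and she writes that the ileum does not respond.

Her answer may have gone out with the medium. Cultured ileum loses villi, and these can respond even when the wall shows nothing. She should repeat the experiment, spin down the medium and rinses, and extract that pellet separately from the segment. Five cold minutes at 500 × g is a first guess, so she should check for villi microscopically. She should also pair segments within each mouse by Peyer's patch status, since villi from patch-bearing segments can respond most. Then she compares treated pellet with control pellet, and wall with wall.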